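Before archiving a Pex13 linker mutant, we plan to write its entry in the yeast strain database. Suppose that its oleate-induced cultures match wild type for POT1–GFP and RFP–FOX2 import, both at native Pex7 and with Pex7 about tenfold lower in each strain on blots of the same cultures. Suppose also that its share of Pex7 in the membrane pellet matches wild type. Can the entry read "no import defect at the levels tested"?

1. Check which carrier levels the record covers. Normal import at native Pex7 alone can mislead, as with Pex13 ∆2–13 in oleate-induced yeast, whose PTS2 defect appears at about tenfold less.
2. Note that this record already includes that reduction, confirmed by blot, and normal membrane-bound Pex7. The tests for a concealed defect are complete, so further depletion is unnecessary.
3. Attach the images, blots and growth conditions, so that later users can see what the statement covers.
4. Enter "no import defect at the levels tested" and archive the strain.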